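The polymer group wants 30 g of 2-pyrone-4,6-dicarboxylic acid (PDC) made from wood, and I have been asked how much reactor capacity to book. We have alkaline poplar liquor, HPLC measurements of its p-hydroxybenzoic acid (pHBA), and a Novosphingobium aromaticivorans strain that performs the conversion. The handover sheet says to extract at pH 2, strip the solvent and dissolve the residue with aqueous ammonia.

My booking depends on how much pHBA each liter can handle, and that depends on the accompanying ammonium. A pH 2 residue apparently holds other acids, so neutralizing it can take about four ammonium ions per pHBA. Conversion starts suffering near 100 mM ammonium.

I can estimate the loading ceiling as 100/(R + a) mM. Here R is moles of neutralizing ammonium per mole of pHBA, and a is the net amount per pHBA from pH control, provisionally 0.6. The handover route might allow only 20 mM, requiring over eight liters. At 45 mM, about four could do.

So I will extract twice at pH 5.5 with equal volumes of ethyl acetate, back-extract with portions of plain water until little pHBA emerges, and concentrate the water to 75 mM. After neutralizing with ammonium hydroxide, I want R near 1. The medium will contain 45 mM pHBA and 50 mM glucose, fed gradually to keep reactor pHBA under 20 mM.

These limits rest on little evidence. Before booking, I will check a, yield and final titer at small scale.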